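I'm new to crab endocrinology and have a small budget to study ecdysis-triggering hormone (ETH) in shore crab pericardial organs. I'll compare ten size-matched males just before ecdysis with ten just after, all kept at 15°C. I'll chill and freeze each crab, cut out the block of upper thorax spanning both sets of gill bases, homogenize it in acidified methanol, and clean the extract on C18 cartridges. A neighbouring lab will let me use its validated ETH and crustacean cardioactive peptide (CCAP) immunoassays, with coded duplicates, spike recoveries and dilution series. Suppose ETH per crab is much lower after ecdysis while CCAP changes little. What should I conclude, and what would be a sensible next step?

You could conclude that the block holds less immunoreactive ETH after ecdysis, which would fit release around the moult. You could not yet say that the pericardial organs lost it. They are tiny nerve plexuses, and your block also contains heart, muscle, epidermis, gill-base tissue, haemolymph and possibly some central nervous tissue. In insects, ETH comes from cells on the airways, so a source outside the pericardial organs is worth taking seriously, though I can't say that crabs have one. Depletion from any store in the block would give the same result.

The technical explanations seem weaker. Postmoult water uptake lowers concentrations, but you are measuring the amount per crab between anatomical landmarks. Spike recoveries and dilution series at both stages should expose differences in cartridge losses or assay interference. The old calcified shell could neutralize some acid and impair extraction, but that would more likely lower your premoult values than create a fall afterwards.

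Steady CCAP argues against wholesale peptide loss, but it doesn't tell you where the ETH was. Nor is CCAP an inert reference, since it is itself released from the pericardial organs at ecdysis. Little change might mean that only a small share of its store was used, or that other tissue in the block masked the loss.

Before changing the sampling, it helps to ask what the block already secures. Because the cut goes around the pericardial organs, all their branches enter the extract at both stages, however difficult they would be to see or handle. The comparison therefore needs no reference peptide to prove that they were recovered. Picking out tiny plexuses from crabs in such different physical states would add a possible bias that your design currently avoids.

Go ahead as planned, and read a large fall as a loss of stored ETH from the upper thorax, consistent with release around the moult. The pericardial organs are a plausible source, though you should describe the measurement as regional.

Release makes a prediction that you can test cheaply with the assay you already have, which is that ETH should appear in the blood as the store falls. Next, collect haemolymph from crabs just before ecdysis, at several points during emergence and over the following hours. A transient peak would be good evidence of secretion.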